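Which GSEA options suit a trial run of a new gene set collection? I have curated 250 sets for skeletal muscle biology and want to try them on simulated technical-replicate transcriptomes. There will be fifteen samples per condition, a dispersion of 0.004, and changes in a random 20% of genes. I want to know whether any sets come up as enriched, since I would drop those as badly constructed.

Your dispersion of 0.004 is what stands out. Once simulated counts are as tight as 0.01 or tighter, the standard combination of sample permutation and signal-to-noise ranking makes many sets significant despite a purely random scatter of changes. It does so even with fifteen samples per condition. You could end up deleting good sets for a fault in the test.

Order the genes from most increased to most decreased, and run a preranked analysis with the weighting exponent at 0. Only positions in the list then count, and the null distribution comes from permuting genes. Preranking keeps these false hits out of simulations like yours.

When the collection moves on to real muscle, members of a set may well rise and fall together, which will probably give gene permutation some false hits of its own. Get a second opinion on any set you care about from a test that accounts for correlation, such as limma's camera.

For this trial, use the unweighted preranked run, and don't remove any set because sample permutation flagged it.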